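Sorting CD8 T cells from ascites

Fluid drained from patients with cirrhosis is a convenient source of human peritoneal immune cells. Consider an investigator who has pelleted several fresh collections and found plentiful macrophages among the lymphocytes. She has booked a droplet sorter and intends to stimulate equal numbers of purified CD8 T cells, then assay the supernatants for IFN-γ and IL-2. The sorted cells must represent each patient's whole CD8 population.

Most people would begin by rejecting everything that stains for CD14. That removes macrophages, but also CD8 T cells that appear to have acquired the protein through myeloid contact. In ascites these may be around a quarter of the CD8 population. Because CD14-bearing T cells tend to make more cytokine, the collected cells can underperform by a different margin for every patient. No reanalysis can recover cells sent to waste.

Instead, block Fc receptors and place CD14 on a separate fluorochrome with little spillover spread. Reserve the exclusion channel for CD19 and CD66b. Select lymphocytes by scatter, apply strict singlet gates, and collect live, CD45-positive, exclusion-negative cells bearing CD3 and CD8, whatever their CD14 signal. The scatter and CD3 gates keep macrophages out.

Record the CD14-positive share using a fluorescence-minus-one boundary. Confirm that these events resemble other CD8 cells in size, CD45 and T-cell receptor intensity, ideally imaging an aliquot to exclude conjugates. Findings on abundance are mixed between laboratories, so establish the share in your own fresh fluid.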